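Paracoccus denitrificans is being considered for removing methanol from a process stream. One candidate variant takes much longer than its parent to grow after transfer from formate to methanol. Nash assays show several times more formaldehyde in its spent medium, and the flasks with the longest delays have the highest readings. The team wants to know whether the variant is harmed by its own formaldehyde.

Formaldehyde in spent medium records what escaped from cells, which does not fix how much remains within them. Suppose cells make it at rate P, consume it at rate aC and release it at rate bC, where C is the internal concentration and return flow is neglected. At balance, C = P ÷ (a + b). Weaker consumption raises both C and release, whereas easier escape raises release without raising C. Since either poisoning or wasted carbon could delay growth, correlation with the delay cannot separate them.

We therefore need C itself. A pellet of N cells of mean volume v holds C × N × v. Lysed in volume V, it gives concentration L, so C = L × V ÷ (N × v).

1. Start variant and parent near OD600 0.2 to ensure usable pellets, keeping lanthanides equal.
2. Withdraw over 5 mL every two to three hours throughout the delay, since internal peaks may come early. Record OD600, count colonies, and estimate N and v microscopically.
3. Immediately pellet 5 mL at 16,000 × g. Draw off all medium for Nash and formate assays.
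4. Resuspend in 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl. Record V, chosen in a pilot to put the parent well above blank.
5. Give five one-minute bead-beating rounds, each followed by two minutes on ice, then clarify.
6. Mix 50 µL lysate with 50 µL of 34 mM Purpald in NaOH, in triplicate. After 20 minutes, add a fixed volume of 33 mM sodium periodate. Obtain L at 550 nm from fresh 0.1–100 µM standards.

Elevated C with declining viability favors toxicity. Parental C and stable viability, with abundant formaldehyde and formate outside, favor carbon loss. These patterns are correlations from limited work in Methylobacterium, so use your own parent as the reference, verify spike recovery, and estimate carryover as leftover medium volume × external concentration.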